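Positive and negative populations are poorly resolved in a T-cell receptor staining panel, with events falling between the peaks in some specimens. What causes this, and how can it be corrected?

The usual cause is suboptimal staining, but when only some specimens are affected, cell number, sample quality and real dim populations all matter. Plot the receptor against CD3 and run a fresh healthy control alongside. A poor control implicates the reagents or instrument.

1. Too little antibody for the cell count dims positives, while too much raises background. Titrate, standardise to about one million cells per 100 µL, and stain for 20 to 30 minutes in the dark.

2. Old or damaged cells produce a smear. Stain within 24 hours where possible, and exclude dead cells, doublets and monocytes.

3. CD3 and receptor antibodies can hinder each other. If separation improves without CD3, add the receptor antibody ten minutes earlier or change the CD3 clone.

4. A weak fluorochrome or spillover can fill the gap. Check a fluorescence-minus-one control, correct compensation, and move to PE or another bright dye if needed.

5. Activated or neoplastic cells may express less receptor, usually with reduced CD3. Backgate these and assess their full phenotype.

If this is a TRBC1-only assay, a compact intermediate cluster with normal CD3 is a common artefact, even in benign samples, and doesn't establish a clone. Gate on the other markers and add anti-TRBC2 to the same tube, which usually resolves it. Report persistent unexplained populations as indeterminate, and use gene rearrangement PCR when clonality is the question.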